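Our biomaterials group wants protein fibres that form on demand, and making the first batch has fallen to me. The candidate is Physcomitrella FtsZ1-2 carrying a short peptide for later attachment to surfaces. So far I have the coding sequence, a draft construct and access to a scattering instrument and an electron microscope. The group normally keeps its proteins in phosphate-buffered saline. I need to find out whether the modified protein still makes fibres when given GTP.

Most people would start with our saline or a standard FtsZ buffer, then add salt if it clouded. That would work against me, because the parent protein aggregates at neutral pH, is inhibited by sodium and precipitates with increased KCl. Copying the stroma or an Arabidopsis recipe is no safer. I need alkaline conditions from lysis onward.

The evidence is qualitative and doesn't cover my added peptide, so I'll work at small scale with unmodified FtsZ1-2 alongside.

First, I'll drop the 86-residue predicted transit peptide, attach a cleavable N-terminal His₆-SUMO tag and express by autoinduction at 22–25 °C. My lysis and purification buffer will be 25 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, titrated with KOH. During cleavage I'll add 0.5 mM GDP as a stabilizer.

Next comes dialysis, for which the better buffer is uncertain. I'll move one aliquot to pH 9.5 with 150 mM KCl and another to pH 10.5 with 50 mM KCl, spin both, and go with the richer supernatant.

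The assembly buffer matters most: **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. I'll use 7.5 µM protein, comfortably above the parent's threshold of about 2 µM, add 5 mM GTP at 25 °C and watch scattering at 350 nm. I should wait out the lag, since acid or more potassium would bring the protein out of solution.

After 5–10 minutes, I'll put the sample, glycerol included, on a grid for 30 seconds, rinse three times with water and apply 2% uranyl acetate. Clumps scatter too, so success means seeing fibres with GTP and none without. The parent should give straight bundles. If only the parent assembles, I'll suspect my peptide. I should also warn the group that our surface attachment may have to tolerate pH 10.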